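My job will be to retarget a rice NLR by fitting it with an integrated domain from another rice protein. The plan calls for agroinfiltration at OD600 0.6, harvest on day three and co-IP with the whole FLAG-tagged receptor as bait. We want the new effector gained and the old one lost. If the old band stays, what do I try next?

I'm changing one surface and then asking whether anything in the entire complex holds on. Wherever a backup delivers the same result, removing the main route seems to achieve little. I remember this from DsbA: delete that bacterial enzyme and some substrates get their disulfides anyway, probably through air oxidation.

My backup would be everything outside the swapped domain. It can bring down the original effector, directly or through partners, with no detectable binding to the replacement and no response. The evidence covers only two rice receptors, but I could waste months repairing a switch that already works.

If the effector is overabundant, I can lower its inoculum, perhaps to 0.06, but that won't locate the contact. So I'll clone a domain-deleted receptor now, and put it beside wild type and chimera, against both effectors, on the first blot. I'll check the purified domain by calorimetry. My verdict will come from cell death with the helper NLR, controlled by omitting effector and helper in turn: only the new effector should activate the chimera.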